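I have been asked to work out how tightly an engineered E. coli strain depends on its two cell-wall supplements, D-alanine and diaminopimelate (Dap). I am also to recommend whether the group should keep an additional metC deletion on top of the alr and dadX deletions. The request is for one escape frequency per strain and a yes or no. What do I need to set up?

My first instinct is to use LB, but that could flatter both the strain and the deletion. Some strains like ours throw roughly tenfold more D-alanine-independent colonies on L-form-like agar, or LFL. There is also a known case where losing metC clearly helps on LB and has no clear effect on LFL. I need the two agars side by side.

For LFL, I'll autoclave brain-heart infusion at 75.2 g/L with agar at 20 g/L. A second bottle gets 200 g/L sucrose and 10 mM MgSO4, and I'll combine equal amounts after autoclaving. Each medium needs four plate types: no supplement, D-alanine at 200 µg/mL, Dap at 50 µg/mL, and both.

I'll take several separate cultures of each strain to stationary phase, wash off the supplements, and plate at 37°C. I should keep counting until the totals settle, especially as slow Dap-independent colonies can also be commoner on LFL in a strain lacking metC.

Each frequency is the selective count over the fully supplemented count on that same agar, with dilutions accounted for. If I see nothing, my 95% upper bound is three over the number of viable cells plated.

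Are any extra LFL colonies real? I'll restreak several onto identical selective plates and fully supplemented LFL, then be patient. If they return under selection, they count, even if I can't explain them. If they return only with supplements, they were residual growth and come out of the tally.

A tie on LFL wouldn't make the deletion useless. In germ-free mice, removing metC makes a strain needing both precursors clear more consistently. So I'll hand over both frequencies, put the higher confirmed one in the summary, and give my yes or no after a persistence test in the setting where we mean to use the strain.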